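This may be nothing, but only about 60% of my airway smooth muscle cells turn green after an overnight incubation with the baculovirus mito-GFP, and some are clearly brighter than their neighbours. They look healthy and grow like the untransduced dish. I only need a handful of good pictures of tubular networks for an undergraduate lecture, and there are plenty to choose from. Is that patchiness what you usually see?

Yes, that's normal, and 60% is respectable for airway smooth muscle. Each cell takes up a different amount of baculovirus, so brightness varies between neighbours. Yours are healthy, so go ahead and take your pictures.

- Choose flat, well-spread cells of medium brightness, since very high expression can distort mitochondria.
- Image within the next day or two, before division dilutes the signal.
- Use a 60x or 63x oil objective and focus on the thin periphery, where tubules are clearest, or project a short z-stack.
- Keep the cells at 37°C and the light low, because stressed networks fragment.

For the slides, add a scale bar and show the mitochondria in white on black, which usually projects better than green.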